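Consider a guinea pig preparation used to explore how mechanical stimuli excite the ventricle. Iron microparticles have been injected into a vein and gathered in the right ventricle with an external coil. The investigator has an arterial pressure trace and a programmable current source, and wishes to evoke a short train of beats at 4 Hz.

Evoked beats apparently arise when particles that have loosened from the wall accelerate back into it. The field must therefore disappear for most of each cycle. At 4 Hz, start with a 40 ms square pulse followed by 210 ms at zero current. Keeping a modest current between pulses, or shortening the pause, conserves particles but nearly eliminates capture, probably because they stay pinned and merely press. Accept some loss to the bloodstream. The best timing is unsettled, so confirm that pressure beats follow the pulses in each preparation.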